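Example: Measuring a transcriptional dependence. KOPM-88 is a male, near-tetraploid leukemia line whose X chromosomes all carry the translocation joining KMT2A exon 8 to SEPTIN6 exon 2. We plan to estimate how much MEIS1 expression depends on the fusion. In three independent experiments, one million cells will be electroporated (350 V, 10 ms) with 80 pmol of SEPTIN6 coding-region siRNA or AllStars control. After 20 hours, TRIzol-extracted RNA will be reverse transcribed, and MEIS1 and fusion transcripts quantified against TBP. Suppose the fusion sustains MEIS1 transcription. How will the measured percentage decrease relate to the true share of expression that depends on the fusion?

Let's start with what the siRNA hits. A SEPTIN6 coding sequence would ordinarily silence normal SEPTIN6 as well as the fusion, leaving us with two perturbations. Here, though, SEPTIN6 is X-linked and every X carries the translocation, so there is no intact copy to silence. Provided our target lies in the retained region, from exon 2 onward, that concern drops out. Sequence-dependent off-target effects remain possible, but they would have to move MEIS1 or TBP substantially to reverse our reading, and we have no particular reason to expect that.

Next we ask how completely we remove the fusion's activity. Some cells will take up little siRNA, and the rest will retain some transcript. Then we have a delay: existing fusion protein must turn over, the active chromatin at MEIS1 must relax, and existing MEIS1 mRNA must decay. At 20 hours, that sequence is unlikely to be complete. These effects could be large, and they all leave more MEIS1 than complete, sustained fusion loss would.

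We can put illustrative numbers on it. Suppose 80% of MEIS1 expression depends on the fusion, and we reduce fusion mRNA by 70%, but fusion activity has fallen by only half. With a proportional response, we would see a 40% decrease at most. Dividing by the mRNA knockdown gives 57%, which is still short of the truth, and the response need not be proportional anyway.

So we expect the measured percentage decrease to underestimate the true fusion-dependent share, possibly by a wide margin. We should report it as an approximate lower bound, alongside the fusion knockdown achieved, and we should not call the remaining MEIS1 fusion-independent. To get closer, we would sustain the knockdown over 48 to 72 hours, follow fusion protein, and confirm with a second siRNA.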